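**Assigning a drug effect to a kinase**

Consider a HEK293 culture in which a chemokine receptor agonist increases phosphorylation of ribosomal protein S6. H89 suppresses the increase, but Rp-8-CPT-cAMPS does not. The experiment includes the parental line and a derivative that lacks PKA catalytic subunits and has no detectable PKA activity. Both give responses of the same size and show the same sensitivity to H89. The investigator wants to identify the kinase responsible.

Disagreement between these inhibitors sometimes reflects their different binding sites. H89 occupies the ATP site, whereas Rp analogs compete with cAMP at the regulatory subunits. A strong stimulus can generate enough cAMP to overcome the analog and activate PKA. Where that is possible, the comparison should be repeated with a third to a quarter as much agonist.

That explanation requires PKA to be present. In this example, cells without the enzyme respond fully, and H89 still inhibits them. The drug must be acting on something else, and weakening the stimulus would add nothing to that conclusion.

The investigator should therefore proceed to H89's other known targets at the existing agonist dose. S6K1 is the leading candidate because it is sensitive to H89 and phosphorylates S6 directly. Cells are pretreated with vehicle or a more selective S6K1 inhibitor, then harvested with and without stimulation. Phosphorylated S6 is normalized to total S6, and the induced increase is compared between treatments. Any inhibition should be confirmed by depleting the kinase, bearing in mind that S6K2 can compensate for its loss.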